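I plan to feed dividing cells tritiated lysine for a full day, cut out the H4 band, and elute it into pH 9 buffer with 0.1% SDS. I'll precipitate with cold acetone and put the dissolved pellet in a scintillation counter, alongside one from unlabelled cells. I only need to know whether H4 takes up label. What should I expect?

Your precipitation could alter the protein before you measure it, and that misleads whenever the altered molecules are scored as something distinct. Acetone in basic histone eluates gives +98 Da satellites, probably from condensation products reacting with protein, and a mass spectrometrist may mistake them for natural forms. It can leave H1 undetectable as well. For that kind of profiling, I would use trichloroacetic acid.

Your H4 may well pick up those additions, but a counter registers tritium regardless of the mass of the molecule carrying it. Unlabelled acetone neither supplies tritium nor removes the lysine built into the chain, and you aren't asking about H1.

Expect counts clearly above the unlabelled control, since dividing cells make new H4. Precipitate with acetone as planned, dissolve the pellet, and count.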